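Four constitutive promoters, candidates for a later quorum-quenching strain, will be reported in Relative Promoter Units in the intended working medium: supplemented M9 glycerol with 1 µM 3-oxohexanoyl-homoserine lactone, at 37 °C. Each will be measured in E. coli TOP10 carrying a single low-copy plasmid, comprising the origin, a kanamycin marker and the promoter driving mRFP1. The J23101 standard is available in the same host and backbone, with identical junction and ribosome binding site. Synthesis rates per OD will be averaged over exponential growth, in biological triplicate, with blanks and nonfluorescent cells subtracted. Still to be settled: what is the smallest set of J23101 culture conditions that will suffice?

A Relative Promoter Unit is the ratio of a candidate's synthesis rate to that of J23101 under the same conditions. The number of reference conditions therefore depends on whether anything besides the promoter separates the candidate cultures from the standard. Host, backbone, junction, ribosome binding site and reporter all match, leaving the medium and the cells' response to it for consideration.

The homoserine lactone is the most conspicuous ingredient. These plasmids carry no LuxR, although E. coli has its own receptor, SdiA, which can respond to this signal. J23101 is a minimal sigma 70 promoter with no expected SdiA regulation, and any general physiological effect would be shared by a standard grown in the same medium. Any response peculiar to a candidate would properly belong to its activity in the intended working conditions. A signal-free reference would consequently answer a question outside this measurement.

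Signal loss could matter if it varied among strains. The quenching enzyme, however, belongs to the later strain, and the present constructs express only mRFP1 and kanamycin resistance. None should degrade the lactone. Spontaneous ring opening at 37 °C will proceed similarly in all cultures, since buffered M9 keeps their pH close during exponential growth. There is thus no need for references matched to different residual concentrations.

Reporter burden and maturation remain. A strong candidate could slow growth somewhat, but a low-copy plasmid limits that load, and rates are calculated per OD over each culture's exponential phase. The same fluorophore matures at the same temperature throughout, so its delay largely cancels in the ratio. Medium background and autofluorescence are already subtracted, and an additional reference condition would improve neither correction.

One J23101 condition will suffice, with high confidence: supplemented M9 glycerol containing 1 µM 3-oxohexanoyl-homoserine lactone at 37 °C, grown in biological triplicate alongside the candidates. Its mean synthesis rate per OD will serve as the common denominator for all four promoters.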